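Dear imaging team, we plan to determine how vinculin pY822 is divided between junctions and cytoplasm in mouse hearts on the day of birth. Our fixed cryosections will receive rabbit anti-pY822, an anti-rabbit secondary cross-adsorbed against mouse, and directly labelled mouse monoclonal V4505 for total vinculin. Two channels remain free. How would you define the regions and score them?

The usual worry with mouse antibodies on mouse tissue is background from endogenous immunoglobulin, but your direct label avoids the anti-mouse secondary responsible.

I'm more concerned about treating one selective readout as a map of the entire protein, because altered forms can fall outside what it senses. A mass spectrometer set to a peptide's original mass, for example, reports it lost when it has merely oxidized. Regions drawn from V4505 would similarly lose phosphorylated vinculin, making the remainder look misleadingly junctional.

At this age, pY822 is predominantly in cytoplasmic puncta that V4505 doesn't stain, possibly because its epitope is hidden. Use your free channels for alpha-actinin and N-cadherin, to define cardiomyocytes and junctions. We'll take single confocal planes, subtract background, and divide mean junctional pY822 by mean cytoplasmic pY822. For specificity, please send non-phosphorylatable Y822F sections or, as a weaker substitute, phosphatase-treated ones.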